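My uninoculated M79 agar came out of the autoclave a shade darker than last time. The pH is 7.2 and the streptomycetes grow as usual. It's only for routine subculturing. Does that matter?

No, that's fine for routine subculturing. Slight darkening is usually just glucose reacting with the peptone and yeast extract during a little extra heating, and your normal pH and growth show that the medium is doing its job.

If a later batch comes out properly brown or growth slows, check the autoclave cycle, unload promptly, and add the glucose from a sterile stock afterwards.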